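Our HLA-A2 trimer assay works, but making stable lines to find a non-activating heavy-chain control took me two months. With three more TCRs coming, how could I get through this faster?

I'd screen a panel of mutants by transient transfection against all three TCRs at once, and make stable lines only from the winners. Once you have the DNA, that takes about a week.

First, consider whether you need a heavy-chain mutant at all. For showing peptide specificity, the same trimer carrying an irrelevant, strongly binding A2 peptide is the better control, and one line can serve every TCR.

If you do need one, order six to eight variants per cognate peptide as ready-made plasmids with a fluorescent reporter. Start with your existing mutant and V152E, which can silence unrelated A2-restricted TCRs while preserving surface expression and CD8 binding, though it may not work for all of yours. Add R65A, K66A, Q155A and a few doubles spanning both helices, such as R65A/Q155A. TCRs depend on different contacts, so those singles often leave some recognition. Doubles are likelier to silence all three, though some will express poorly, as can K66A alone. Don't rely on the CD8-binding mutant D227K/T228A, since high-affinity TCRs can tolerate it and other A2 on the cell can supply the CD8 binding.

Seed about 20,000 293T cells per well in a 96-well plate and transfect the next day with 100 ng DNA and 300 ng PEI. After 24 to 48 hours, stain one replicate plate and add 50,000 T cells per well to another. Read CD107a or NFAT-luciferase at five to six hours, or IFN-γ overnight. Include wild-type, irrelevant-peptide and mock wells. Ordinary 293T cells express HLA-A2, so use a class I knockout to measure trimer expression cleanly. Electroporating your current host with plasmid or mRNA is better if the assay depends on its costimulation.

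Keep mutants that stain like wild type but leave T cells at background. Titrate the wild-type DNA alongside so you can compare at matched surface levels, because a poorly expressed mutant can look deceptively silent.

For lasting stocks, transduce the best two with lentivirus and sort bulk populations for matched expression, which takes two to three weeks without cloning. If you already know the peptides, build the panel and check expression now, so only the coculture remains when the TCRs arrive.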